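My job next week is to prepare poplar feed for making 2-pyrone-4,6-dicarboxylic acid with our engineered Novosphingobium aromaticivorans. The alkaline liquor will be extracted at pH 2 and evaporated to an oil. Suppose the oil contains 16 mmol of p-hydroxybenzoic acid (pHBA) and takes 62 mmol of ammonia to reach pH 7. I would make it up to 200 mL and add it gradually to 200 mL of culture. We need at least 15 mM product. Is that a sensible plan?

The number that stands out is 62 mmol of ammonia for 16 mmol of pHBA. That is nearly four to one, where pure substrate would need one, and other acids in the oil probably account for it. My 80 mM feed would supply 155 mM ammonium to the final culture before I count medium or pH control. The rough warning level for this organism is 100 mM.

Such concentrated feed can convert poorly even when added gradually. I can't say that ammonium would be the reason, because co-extracted organics might inhibit too.

Fortunately, I have room to dilute. Using 200 mL at half strength allows up to 20 mM product and contributes about 78 mM ammonium. I would need 75 percent molar yield, and I must still add the other ammonium sources to my tally.

I will test full, three-quarter and half strength beside pure pHBA, keeping culture pHBA below about 20 mM. Extraction at pH 5.5 with water back-extraction would bring the ratio near one, though it isn't proven to help at equal strength. I will try that only if none of these feeds reaches 15 mM.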